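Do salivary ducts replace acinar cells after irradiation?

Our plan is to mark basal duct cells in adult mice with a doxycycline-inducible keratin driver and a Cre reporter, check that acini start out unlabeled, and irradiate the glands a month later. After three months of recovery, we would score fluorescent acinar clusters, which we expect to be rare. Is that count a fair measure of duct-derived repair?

It can be, once you know how many clusters appear without doxycycline. In the mammary gland, K14-rtTA/TetO-Cre labels only basal cells in induced virgins, yet lactating animals that were never dosed carry small labeled luminal clones. A clean starting pattern and a long wait therefore do not guarantee that later label dates from the pulse. Whether your line does anything comparable in injured salivary tissue needs its own test.

Take several mice with all the transgenes, withhold doxycycline, and give them the same irradiation and recovery as the traced group, matching age and sex. Count acinar clusters per epithelial area, note any adjoining labeled duct cells, and compare the groups with animals as replicates.

Roughly equal counts would make background the more plausible explanation. If dosed mice have clearly more, and their acini were unlabeled after the pulse, confirm with an independent trace before calling the clusters duct-derived. Put the undosed animals into your first irradiation session.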